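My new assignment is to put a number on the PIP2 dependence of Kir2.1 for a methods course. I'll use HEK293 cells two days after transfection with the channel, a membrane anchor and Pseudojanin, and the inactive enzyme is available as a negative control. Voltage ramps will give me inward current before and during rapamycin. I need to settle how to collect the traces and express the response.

The standard analysis divides each cell's final current by its pre-rapamycin current, and its weakness is that it cannot see anything lost beforehand. That is serious for KCNQ1/KCNE1, where the same enzyme and anchor take away almost the whole current before recruitment.

My channel, though, is Kir2.1 in HEK293 cells. Its baseline is not detectably reduced by these constructs, and its current disappears once the enzyme is recruited. Needing PIP2 does not automatically mean being suppressed in advance. Whatever explains the KCNQ1/KCNE1 loss, my starting current is a fair denominator, and I can follow the normal procedure.

1. I'll transfect channel and anchor with either active or inactive Pseudojanin, keeping the DNA amounts and time in culture the same.
2. I'll choose fluorescent cells and judge recordings by seal and access quality, without demanding any particular amplitude.
3. I'll note capacitance and take the baseline two minutes after break-in, reading inward current at the same negative voltage on every ramp.
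4. I'll apply rapamycin and follow the current until it settles. The inactive-enzyme cells will get the same application for the same duration, which accounts for rundown and any effect of the drug itself.
5. I'll calculate after/before for each cell and compare the ratios between groups. The percentage lost is 100 × (1 − after/before).

Results with this tool do vary from lab to lab, so I'll glance at the two groups' starting currents divided by capacitance to confirm that they agree. Those numbers will already be in my files, and I would report a deficit if one appeared.

Nothing here calls for changing the expression conditions or the phosphatase. I'll normalise each cell to its own pre-rapamycin current and present the decline, beside the control, as Kir2.1's response to PIP2 depletion.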